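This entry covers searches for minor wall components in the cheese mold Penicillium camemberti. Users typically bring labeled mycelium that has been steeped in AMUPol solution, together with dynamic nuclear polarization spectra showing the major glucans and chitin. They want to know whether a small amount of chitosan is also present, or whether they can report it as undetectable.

Steeping is customary, but it can leave walls unenhanced at any duration, making a missing peak uninformative.

1. Grind about 5 mg of mycelium in 50 µL of 10 mM AMUPol solution for 10–15 minutes, because the radical appears to need force to reach the wall.
2. Compare microwave-on and microwave-off intensities at 99–105 ppm, because solvent peaks cannot demonstrate wall polarization. Roughly thirtyfold is a provisional target, as evidence across fungi is scarce.
3. Regrind if only the solvent gains, and postpone any claim of absence, since unenhanced minor components disappear into noise.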